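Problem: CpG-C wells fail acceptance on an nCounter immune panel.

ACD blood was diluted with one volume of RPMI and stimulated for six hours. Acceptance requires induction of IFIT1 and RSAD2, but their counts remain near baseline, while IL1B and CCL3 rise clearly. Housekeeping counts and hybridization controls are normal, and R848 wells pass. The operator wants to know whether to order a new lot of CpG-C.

Likely cause: The acceptance rule assumes that blood behaves like isolated mononuclear cells (PBMCs). Under these conditions, the oligonucleotides CpG-C and ORN-8L generally favor IL-1/NF-κB transcription, with interferon genes weak or silent. The small molecules R837 and R848 do induce interferon, so a passing R848 well doesn't imply defective CpG-C. A new lot may behave identically.

Checks: This pattern is not seen in every laboratory, and its mechanism is unsettled. Confirm it locally.

1. Run a dilution series of the current lot in blood and PBMCs from one draw, repeating for a few donors.
2. Include unstimulated, R848, and recombinant IFN-α wells.
3. Calculate the percentage of genes at least doubled over unstimulated counts, separately for inflammatory and interferon sets.
4. Test the stock for endotoxin, which could also raise IL1B.

Remedy: If the blood controls work and CpG-C induces interferon only in PBMCs, suspect the matrix and keep the lot, provided it is endotoxin-free. Base its acceptance in blood on inflammatory genes. Apply the interferon criterion to R848, and use PBMCs when TLR9-driven interferon is required.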